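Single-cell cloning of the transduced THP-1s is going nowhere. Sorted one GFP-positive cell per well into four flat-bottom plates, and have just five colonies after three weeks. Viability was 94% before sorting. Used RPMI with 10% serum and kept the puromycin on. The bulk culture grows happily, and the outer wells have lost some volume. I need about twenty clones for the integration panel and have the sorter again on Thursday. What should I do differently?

Most likely your THP-1s are failing because they grow poorly alone, and puromycin and evaporation are making it worse. For Thursday, I'd change these together:

1. Drop the puromycin, since you're already selecting on GFP.

2. Use 20% serum and 30 to 50% conditioned medium. Collect it from healthy, log-phase, puromycin-free THP-1s, then spin and filter it at 0.22 µm. Parental cells are ideal.

3. Switch to round-bottom plates with 150 to 200 µL per well. Fill the outer wells with PBS, and leave the plates largely undisturbed for ten days.

4. Sort log-phase cells with a 100 µm nozzle, low pressure and a viability dye. Check drop alignment on a plate lid first, because missed wells look just like dead cells.

5. Sort eight to ten plates. With 60 wells each, 5% recovery gives you 24 to 30 clones. Allow three to four weeks, topping up weekly.

Also seed two plates by limiting dilution at 0.5 cells per well in the same medium. If those do much better per cell seeded, the sort is the problem. If both fail, try methylcellulose medium and pick colonies.

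Keep and freeze your five existing clones, and check everyone's integration sites before finalizing the panel, as sisters from an expanded pool can share an insertion.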